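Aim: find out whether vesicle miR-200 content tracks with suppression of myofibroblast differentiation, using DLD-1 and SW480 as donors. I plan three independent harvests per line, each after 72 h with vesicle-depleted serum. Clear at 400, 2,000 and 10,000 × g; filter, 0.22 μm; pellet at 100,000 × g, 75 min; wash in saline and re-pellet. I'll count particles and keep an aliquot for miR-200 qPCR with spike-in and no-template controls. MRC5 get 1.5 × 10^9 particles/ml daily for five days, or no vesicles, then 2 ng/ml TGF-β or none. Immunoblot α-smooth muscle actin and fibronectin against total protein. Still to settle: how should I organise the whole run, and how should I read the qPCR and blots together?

Equal particle counts give comparable doses only if both preparations contain similar proportions of vesicles. Residual serum particles could dilute a low-yielding donor's vesicles, lowering both apparent miR-200 content and activity. Depletion and washing make a severalfold distortion unlikely at good yields, and identically processed unconditioned medium will reveal its size. The spike-in corrects recovery but not input, so miR-200 should be expressed per particle.

The donors also differ in other cargo, potentially including TGF-β. Vesicles without added TGF-β will expose direct stimulation, but other inhibitory cargo could still explain suppression. That limits causal claims without undermining the comparison.

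The plan can therefore proceed as three blocks, each containing one harvest per donor, collected at similar confluence and frozen in daily aliquots. Within each block, test no vesicles, DLD-1 vesicles and SW480 vesicles, each with and without TGF-β, using one MRC5 passage, matched saline volumes and a fixed stimulation time, such as 48 hours. Run each block on one blot within its linear range, and extract equal particle numbers for qPCR with the spike-in added at lysis. Confirm induction in the no-vesicle control, then plot each preparation's TGF-β-treated marker levels relative to that control against its miR-200, checking that unstimulated baselines have not shifted. The more epithelial DLD-1 will most likely supply more miR-200 and suppress both markers more strongly. That would support an association across two donors, while causation would require manipulating miR-200 within one line.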